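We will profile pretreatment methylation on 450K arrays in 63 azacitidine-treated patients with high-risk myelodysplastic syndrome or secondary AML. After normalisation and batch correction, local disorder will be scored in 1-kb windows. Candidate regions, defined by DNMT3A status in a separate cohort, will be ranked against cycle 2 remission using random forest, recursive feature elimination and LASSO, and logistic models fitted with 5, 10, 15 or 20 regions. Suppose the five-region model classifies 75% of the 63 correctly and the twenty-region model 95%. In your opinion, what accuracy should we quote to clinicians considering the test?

The obvious reading is that twenty regions capture more of the biology of response than five, and that 95% is the figure to quote. Defining the candidates in a separate cohort appears to support this, because that step is independent of these patients' outcomes.

However, the ranking, the fitting and the scoring all use the same 63 patients. Could the improvement simply be a fit to chance variation? For that to be negligible, there would need to be many patients in each outcome group per fitted coefficient. Here the smaller group contains at most 31 people, giving about one and a half per region at best in the largest model. Twenty predictors, already picked for their association with remission, can separate so few patients almost perfectly even if they carry little real information. Training accuracy also tends to rise whenever predictors are added, so going from about 47 to 60 correct is no evidence that the larger model is better. It could well do worse in new patients.

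The five-region figure is also optimistic, because those regions were chosen against the same outcomes. It needs comparing with the trivial prediction too. If, for example, 30% of patients remit, predicting no remission for everyone is already 70% accurate.

To obtain an honest internal estimate, use repeated nested cross-validation, with batch correction, all three ranking methods and the choice of model size confined to the training folds. Running the whole procedure on permuted outcomes would show what chance alone delivers. Then lock one model and test it in an independent azacitidine-treated cohort, reporting sensitivity, specificity and predictive values with confidence intervals.

Neither 75% nor 95% should be quoted to clinicians. These data would yield a candidate signature whose accuracy in new patients is still unknown.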